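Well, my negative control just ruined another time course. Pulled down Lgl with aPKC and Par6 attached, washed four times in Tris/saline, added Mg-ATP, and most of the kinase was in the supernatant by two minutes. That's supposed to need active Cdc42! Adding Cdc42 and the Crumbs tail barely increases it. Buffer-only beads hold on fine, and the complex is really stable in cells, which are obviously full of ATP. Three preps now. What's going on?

My best bet is that your washes stripped ADP from aPKC. In cells, the kinase probably stalls on partly phosphorylated Lgl with ADP still bound, and Cdc42 plus Crumbs appear to speed its exchange for ATP. An empty kinase still holds on, but ATP walks straight in, so it finishes phosphorylating Lgl and lets go without activators.

For the next time course, preincubate half the washed beads with 10 µM ADP and 10 mM MgCl2 and half with Mg alone, and don't wash again. Lengthen the loading until ATP-only release stops falling. Give each half buffer, 100 µM ATP, activators (1.4 µM GMP-PNP-loaded Cdc42 and 100 µM Crumbs tail), or both, at about 16 °C. Free ADP competes with ATP, so keep their ratio constant across preloaded tubes. Sample at 0, 15, 30, 60, 120, 300 and 900 seconds into cold EDTA (20 mM final), separating immediately in spin filters. If I'm right, preloaded beads will need both ATP and activators for efficient release.

Also blot your existing supernatants for Lgl, then compare Mg alone with Mg plus ATP, ADP or AMP-PNP on one prep.

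- If only ATP releases kinase and Lgl stays bound, phosphorylation is likely responsible. Confirm with a Phos-tag gel or an aPKC inhibitor.
- If ADP or AMP-PNP also works, nucleotide binding itself loosens the complex, so titrate that nucleotide with and without activators.
- If Lgl comes off too, suspect acidic ATP stripping the beads, and neutralize the stock.

If preloading changes nothing, your washes may have removed a stabilizing partner, or phosphatases that maintain the complex in cells. Try two quick washes or add back desalted lysate, with and without phosphatase inhibitors to distinguish stabilization from dephosphorylation. Failing that, express active Cdc42 in cells and measure release by co-IP.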